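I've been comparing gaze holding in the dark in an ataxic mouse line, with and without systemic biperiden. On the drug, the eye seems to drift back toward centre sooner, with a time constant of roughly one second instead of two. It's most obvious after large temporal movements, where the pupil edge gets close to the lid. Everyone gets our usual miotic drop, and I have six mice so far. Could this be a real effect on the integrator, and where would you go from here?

It could be real, since muscarinic signalling can influence the integrator, but my first bet is a pupil artefact. Biperiden opposes both pilocarpine and physostigmine, so the pupil may be widening after lights off. As more of it disappears behind the lid, its fitted centre shifts away from that edge, which looks like centripetal drift and would be worst exactly where you see it.

The next possibility is drowsiness or altered arousal, which can degrade gaze holding and lower the lids. Short holds and brief alerting sounds help with that. The third is biased fitting, because the drug may change the size and spacing of saccades, and time constants from short segments are unstable.

I'd reanalyse the six mice before adding more:

- Plot pupil diameter alongside eye position, and watch the large temporal holds. Apparent drift that follows dilation or lid movement is suspect.
- Refit using only the visible pupil edge, then keep only holds with the whole pupil clear of the lid.
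- Match starting positions between conditions, and analyse nasal and temporal holds separately. A simple leak should also show up at moderate eccentricities and usually on both sides.
- Skip the first 100 to 200 milliseconds after each saccade, and regress drift velocity on position. The slope is minus one over the time constant, giving one estimate per mouse and condition.

For the next experiment, compare vehicle, biperiden and topical tropicamide alone in the same mice, several days apart, calibrating at the pupil size you record with. If tropicamide also halves the time constant, dilation is enough to explain it. Rotating the camera or offsetting the mouse so temporal positions stay in clear view may also help.

If the effect survives with clean pupils, test a second dose and wild-type littermates, and look for the increased low-frequency VOR phase lead that a leakier integrator predicts. If too few clean holds remain, extra miotic still faces blocked receptors, so try weakening the adrenergic dilator with brimonidine 0.2 percent/timolol 0.5 percent drops (Combigan) alongside pilocarpine, in both vehicle and biperiden sessions. The benefit is uncertain with biperiden and brimonidine can sedate, so first check that pupils shrink and the vehicle time constant is unchanged. Failing that, magnetic eye tracking will settle it.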